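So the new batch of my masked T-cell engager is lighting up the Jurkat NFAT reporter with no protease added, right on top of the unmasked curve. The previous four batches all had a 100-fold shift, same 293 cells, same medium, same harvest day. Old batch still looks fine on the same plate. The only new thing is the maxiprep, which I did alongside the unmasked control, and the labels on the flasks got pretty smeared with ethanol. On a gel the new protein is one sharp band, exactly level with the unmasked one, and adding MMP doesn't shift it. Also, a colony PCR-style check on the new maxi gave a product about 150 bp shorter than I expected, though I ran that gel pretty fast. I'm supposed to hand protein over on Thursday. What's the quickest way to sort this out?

You almost certainly expressed the unmasked plasmid after a maxiprep mix-up. The protein size, lack of MMP shift and short PCR product all fit.

- Retransfect today with sequence-verified masked plasmid left from a good batch. A day 3 or 4 harvest may do if time allows.
- Repeat the PCR across the mask on both new maxis, with old masked and unmasked plasmids alongside, and run the gel slowly.
- Send both maxis for overnight whole-plasmid sequencing. If they were simply swapped, the "unmasked" tube holds your masked construct. Otherwise, retransform from verified stock.

For Thursday, the safest option is handing over the old batch, which you've just shown works. Quarantine both new maxis and their protein, and check any replacement by gel and reporter, with and without MMP.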